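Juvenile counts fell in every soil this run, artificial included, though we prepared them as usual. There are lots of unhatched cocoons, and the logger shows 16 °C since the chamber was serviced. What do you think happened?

The cold chamber is almost certainly responsible. Assuming these are Eisenia, the test should run at 20 ± 2 °C, and at 16 °C cocoons develop much more slowly, so many wouldn't have hatched by day 56. The adults probably laid fewer too. A fall in every soil, including the artificial one, fits that well.

- Check the chamber with an independent thermometer in a jar of water at shelf height. The service may have reset the setpoint or disturbed the sensor, so correct it and log several stable days before reloading.
- Put 20 to 30 unhatched control cocoons on damp filter paper at 20 °C for three to four weeks. If most hatch, development was simply delayed.
- Count hatched and unhatched cocoons in any soil you still have. A roughly normal total means mainly delayed hatching, while a low one means laying suffered too.

If the cocoons stay unhatched or have collapsed, compare starting and final soil moisture, since altered airflow could have dried the boxes. If that was normal, check the age and condition of the breeding stock.

Report the temperature deviation and repeat the run, even if controls reached the required 30 juveniles each. Extra incubation won't restore a standard test, because temperature also affects toxicity. A logger alarm at 18 and 22 °C would catch this early next time.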